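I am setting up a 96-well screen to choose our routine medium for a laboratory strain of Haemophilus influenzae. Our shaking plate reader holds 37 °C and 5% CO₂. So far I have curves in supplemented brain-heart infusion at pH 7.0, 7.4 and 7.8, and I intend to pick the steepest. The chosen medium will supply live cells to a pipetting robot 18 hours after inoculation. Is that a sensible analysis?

Rank the media by live count at 18 hours, and extend your range to pH 9.0. The slope describes early growth, and the final absorbance includes dead cells, so neither tells you what the robot will receive. This organism acidifies broth and tolerates a very alkaline start. In tubes, pH 9.0 can leave about four times as many survivors as pH 7.5.

1. Adjust cooled, autoclaved broth to pH 7.5, 8.5 and 9.0 with 1 M NaOH, then filter-sterilize it.
2. Add hemin (10 µg/ml) and NAD (2 µg/ml) at the last moment, as alkali degrades NAD.
3. Seed interior wells equally, using a gas-permeable cover.
4. At 18 hours, plate dilutions and check the pH of spare culture wells.
5. Calculate CFU/ml = colonies × dilution factor ÷ ml plated, and select the best mean across three separate days.

Support for pH 9.0 is limited, and wells exchange gas differently from tubes, so use your actual plates. Leave out ornithine, which some strains use to drive the pH up, with fatal results.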